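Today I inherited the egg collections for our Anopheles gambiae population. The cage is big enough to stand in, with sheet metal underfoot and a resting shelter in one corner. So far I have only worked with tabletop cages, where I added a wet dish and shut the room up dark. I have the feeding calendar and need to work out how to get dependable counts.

I should leave a faint light trained on the dish all night, with the dish beside the shelter. My old habit of total darkness could put eggs on this floor, since females may take the metal for water, and I would wrongly blame their feeding. I need a cool lamp, a narrow beam and an outlet that bypasses the timer. There is no proven brightness, so I will start as low as visibly marks the dish and check floor and dish eggs against some unlit nights.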